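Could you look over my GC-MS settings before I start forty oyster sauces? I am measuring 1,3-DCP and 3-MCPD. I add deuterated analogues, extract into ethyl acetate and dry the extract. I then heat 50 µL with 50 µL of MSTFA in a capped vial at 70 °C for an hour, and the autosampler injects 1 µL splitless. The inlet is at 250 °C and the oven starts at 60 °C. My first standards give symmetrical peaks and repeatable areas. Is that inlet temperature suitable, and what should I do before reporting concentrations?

Yes, keep the inlet at 250 °C.

A hot inlet can cost you signal when extract and MSTFA are injected together and have to react in the liner. MSTFA boils near 130 °C and is probably swept out before the reaction finishes. Chloropropanols injected that way tend to respond best near 100 °C, although conversion remains partial. Laboratories report mixed results on this, so anyone relying on that reaction should check with their own temperature scan.

Your samples spend an hour with MSTFA at 70 °C before injection. The derivatives already exist, and the inlet only has to vaporize and transfer them. Cooling it would offer no gain in conversion and could let residues accumulate. Proceed as usual:

1. Keep adding both labeled analogues before extraction, so that they follow the analytes through any losses.

2. Dry every extract thoroughly, because water consumes MSTFA and breaks down the derivatives.

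3. Give standards, blanks and sauces the same reagent volume and the same hour of heating. Leave the septa unpierced until injection, since the derivatives are volatile.

4. Inject everything with your present inlet and oven settings, using a clean, deactivated liner.

5. Plot the area ratio of each analyte to its analogue against standard concentration. Read the samples from that line, and correct for sample mass and any dilution.

6. Carry a procedural blank and a sauce spiked at your reporting limit through the whole preparation. Check the spike recovery against your acceptance range.

7. Run a solvent blank after the highest standard, and repeat a middle standard at intervals to detect drift.

Watch the raw areas of the labeled analogues as well. If they fall during the batch, look for damp extracts, leaking caps or a dirty liner. If the checks pass, report the concentrations.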